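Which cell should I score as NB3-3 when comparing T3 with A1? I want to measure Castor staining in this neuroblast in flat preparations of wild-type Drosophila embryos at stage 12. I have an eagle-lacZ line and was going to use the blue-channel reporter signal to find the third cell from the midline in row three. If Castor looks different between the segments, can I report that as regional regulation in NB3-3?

Add an Msh co-stain, and score only the Msh-negative cell as NB3-3. In T3, the third cell in row three is a different neuroblast that expresses both Eagle and Msh. It gives the thorax five Eagle-positive neuroblasts per hemisegment, compared with four in A1, and NB3-3 lies one place further out. Counting from the midline could therefore make a difference between two stem cells look like regulation within one.

Include Deadpan so that you do not score progeny. Disregard the two posterior Eagle-positive cells, NB6-4 and NB7-3, then pick the remaining Eagle-positive neuroblast without Msh. In T3, the extra cell will be immediately medial to it. The doubly positive cell on the lateral side is NB2-4, which you will see in both segments.

You can test your original rule in a single embryo. If the cell it selects has Msh in T3 but not in A1, it is pairing different neuroblasts.

Measure Castor in the two Msh-negative cells, and base your claim about regional regulation on that comparison.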